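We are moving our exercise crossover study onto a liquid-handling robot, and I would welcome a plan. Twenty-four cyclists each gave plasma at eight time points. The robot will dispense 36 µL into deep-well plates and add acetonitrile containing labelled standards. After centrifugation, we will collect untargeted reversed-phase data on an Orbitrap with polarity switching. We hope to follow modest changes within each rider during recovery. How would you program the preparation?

A quick run of that program could show flat recovery curves for metabolites that really change, because their peaks are weak and noisy. In plates as in tubes, direct precipitation probably traps hydrophobic compounds on carrier proteins. Your standards could still look excellent, having had no time to bind those proteins.

The key change is to reach 1% formic acid in the plasma before any acetonitrile is dispensed.

1. Work out the addition as plasma volume ÷ (stock percentage − 1). With 10% aqueous acid, your 36 µL takes 4 µL. Do not trim the dose, because the benefit appears at about 1%.
2. Dispense the acid, mix for 30 seconds and keep the plate ice-cold. Time the additions so that every well, including blanks and pooled controls, has the same short exposure.
3. Add 160 µL of cold acetonitrile with your standards, seal, and mix for 30 seconds.
4. Chill for 30 minutes and centrifuge at 4 °C. The usual starting point in tubes is 16,000 × g for 15 minutes. Stay within your plate and rotor ratings, and spin longer if needed.
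5. Transfer the supernatants, keeping each rider's samples on one plate.

Putting the acid in the acetonitrile saves a dispense and also works, though a little less reproducibly. Adding it to the collection plate will not bring the signal back.

This approach rests on one laboratory's work, so test it on your robot first. Extract at least five wells of pooled plasma with pretreatment and five without. For each feature, compute CV = 100 × standard deviation / mean. Proceed if intensities climb, more features come in under 30% and 5%, and your priority compounds hold up. Ignore a small drop in total features. You should see more signal in both polarities, with tighter clustering largely in positive mode.

Check any very polar or acid-labile targets separately, then use one program for every plate.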